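A dish of edited T cells glows green. The inserted DNA carries both a corrective sequence and a fluorescent reporter with its own promoter. Even so, the cells may make almost none of the needed protein, possibly because that promoter suppresses the gene's native one.

Or picture a worm embryo, where pairs of intestinal cells should turn around the gut cavity. In some mutants the nuclei arrive above and below it, although the cell boundaries haven't turned. The mechanisms differ, but in both cases something being in place is mistaken for a job being done.

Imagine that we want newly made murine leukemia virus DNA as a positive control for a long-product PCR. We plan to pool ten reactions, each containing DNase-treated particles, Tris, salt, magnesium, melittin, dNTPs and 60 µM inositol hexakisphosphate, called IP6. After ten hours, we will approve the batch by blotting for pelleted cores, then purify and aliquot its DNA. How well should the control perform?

Our quality check inspects the machinery and never its output, and machinery can stay whole while lacking something it needs to run. The capsid band is our green cell or well-placed nucleus. We would approve a batch containing almost no long DNA, then perhaps blame a perfectly good PCR.

We can be that definite because of a particular, still unexplained property of this reaction. With IP6 and dNTPs but no ribonucleotides, products of around 1.5 kb nearly vanish. Stabilizing the cores further with GTP, UTP or more IP6 won't restore the yield. Put 6.7 mM neutralized ATP or CTP into every reaction, and confirm long DNA by endpoint PCR before you aliquot the pool.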